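A hasty reader would rank B cells with strong early STAT6 signalling as the best responders to the cytokine IL-13. However, a shortened receptor can fire that signal while suppressing later responses, so some donors are overrated.

Similarly, the actin cones that separate bundled fly sperm can travel normally while failing to give each cell its own membrane. In both cases, an intermediate event earns credit for work that remains unfinished.

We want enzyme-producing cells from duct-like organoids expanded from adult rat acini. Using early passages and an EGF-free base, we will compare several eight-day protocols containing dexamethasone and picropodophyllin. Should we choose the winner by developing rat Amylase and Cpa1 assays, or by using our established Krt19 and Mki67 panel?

One option measures only progress towards the goal, and so cannot expose a later failure.

| System | Encouraging sign | Required outcome |
|---|---|---|
| B cells | STAT6 signal | Later response |
| Sperm | Moving cones | Enclosure |
| Organoids | Less Krt19 and Mki67 | Enzyme expression |

The established panel could therefore favour a protocol that leaves cells immature.

In mouse organoids, both drugs initiate redifferentiation but later restrain enzyme induction, for unknown reasons, while those markers still decline. Suspect this in rats, and test it. Give 10 µM dexamethasone and 0.2 µM picropodophyllin for days 0–4 only, alongside continuous treatment and base alone. Sample on days 0, 4 and 8, and choose by Amylase and Cpa1.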